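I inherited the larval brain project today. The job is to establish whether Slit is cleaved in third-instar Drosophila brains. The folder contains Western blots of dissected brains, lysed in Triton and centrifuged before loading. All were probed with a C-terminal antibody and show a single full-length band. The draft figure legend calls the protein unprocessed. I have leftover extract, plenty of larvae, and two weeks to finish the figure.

I can't support that legend yet. These lanes contain only what dissolved, and good extraction of the precursor tells me nothing about its pieces. Calling the fragment degraded would be equally premature.

Where should it run? Even in embryos, labs get different answers for reasons nobody has identified. It can be clear at about 80 kDa with no collagenase, or hardly detectable until collagenase brings up a band at about 40 kDa. Matrix binding is a tentative explanation, and I need to check brains for myself.

1. I'll inspect uncropped blots at both sizes and probe the leftovers for the roughly 150 kDa N-terminal piece. That alone would indicate cleavage. An 80 kDa candidate should nearly vanish in amontillado protease mutants, which I can check using embryos.
2. If neither C-terminal band shows, I'll adapt the embryo recipe: about 75 embryos, 500 µL M3 medium, and about six loose Dounce strokes without twisting. Brains will need their own calibration, so I'll blot the medium and ease off if tubulin leaks out.
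3. I'll spin at 4,000 × g for five minutes and keep the medium for blotting. Any concentrator needs a cutoff well below 40 kDa.
4. I'll wash the cells in PBS, resuspend in 20 µL, and add 2 µL of 10 mg/mL type VII collagenase for 20 minutes at room temperature. A twin tube gets no enzyme.
5. After seven minutes at 4,000 × g, I'll blot each supernatant and lysed pellet.
6. I'll also heat the Triton-insoluble material in SDS, and check whether collagenase itself cuts soluble full-length Slit into the fragment.

A band that needs digestion would be compatible with retention, though I couldn't quote a cleaved fraction without comparable recovery and detection. For now, my legend will say that only full-length Slit was detected under these conditions, and that untested fragment recovery leaves the extent of cleavage unknown.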